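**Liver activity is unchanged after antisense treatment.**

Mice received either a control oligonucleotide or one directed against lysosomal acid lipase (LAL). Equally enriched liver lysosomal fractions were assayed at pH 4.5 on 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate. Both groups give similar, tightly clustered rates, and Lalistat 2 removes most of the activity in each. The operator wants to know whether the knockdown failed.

Acid triglyceride hydrolysis in liver comes from both LAL, which needs negatively charged phospholipid for full activity, and other lipases that do not. When phosphatidylcholine is the sole emulsifier, LAL is underrepresented, and even its complete loss can leave the total looking normal.

That explanation does not apply here. Phosphatidylinositol and bis(monoacylglycero)phosphate already supply the negative charge, so a substantial loss of LAL should have lowered the rate. The response to Lalistat confirms that treated livers still contain active enzyme. Accept the ordinary reading, which is that treatment did not appreciably reduce LAL activity at this time point.

Keep the substrate as it is and troubleshoot the knockdown.

1. Check the oligonucleotide's identity, concentration and dosing records.
2. Measure Lipa mRNA in the same livers. If it is unchanged, examine delivery or try another oligonucleotide.
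3. If the transcript has fallen, measure LAL protein and consider a later harvest, since existing enzyme takes time to turn over.
4. Reassay under the same conditions after correcting the treatment.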